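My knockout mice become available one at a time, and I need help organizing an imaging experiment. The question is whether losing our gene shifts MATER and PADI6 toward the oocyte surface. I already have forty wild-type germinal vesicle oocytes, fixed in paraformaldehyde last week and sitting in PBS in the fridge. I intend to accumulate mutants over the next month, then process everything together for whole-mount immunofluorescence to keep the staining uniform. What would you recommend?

Stain each collection on the day you fix it, alongside fresh wild-type controls. Banking the cells can manufacture the very shift you are seeking, since one night in buffer after paraformaldehyde can leave these lattice proteins looking cortical. Your controls, stored longest, could also conceal a true phenotype, so leave them out.

For every session, use 30 minutes of 4% paraformaldehyde, a wash, and 30 minutes of 0.5% Triton X-100. Pass the oocytes through three five-minute drops of PBS, 1% BSA, and 0.5% normal serum. Limit the primary to an hour at room temperature, because extending it overnight also generates a ring. Wash, allow another hour for secondary, wash, and mount.

Keep antibody lots and microscope settings constant. Compare genotypes within sessions using mean cortical signal divided by mean non-nuclear interior signal, which should be roughly one in wild types. Back up any mutant shift with sections.

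The evidence for the storage effect is limited, and other groups' results are mixed. Test it in your first session by delaying a few wild-type cells overnight and looking for a raised ratio.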